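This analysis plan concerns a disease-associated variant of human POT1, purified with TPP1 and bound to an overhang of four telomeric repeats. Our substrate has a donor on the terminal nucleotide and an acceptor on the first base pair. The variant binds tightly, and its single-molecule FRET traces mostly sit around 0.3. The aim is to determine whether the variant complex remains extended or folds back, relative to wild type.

Most people would overlay the two histograms and call a narrow, low peak extended. That would miss a tip that docks a little way along the duplex or on its other face. Transfer falls steeply with separation, so relocating the acceptor by a few base pairs can turn minor flickers into large excursions.

The primary comparison will therefore be across acceptor sites. Both complexes will be imaged on three substrates with the same terminal donor, labeled at the junction, roughly four pairs in, and roughly eight pairs in. Buffer and illumination will match, exposures will not exceed 100 ms, and every substrate will have its own protein-free and bound references.

Several hundred molecules per condition will be scored individually, since pooling buries short visits. We will report the dynamic proportion and compare those molecules' FRET distributions. Dwell times will come from the site with the broadest repeatable range, which need not be the deepest. The highest FRET will locate closest approach only approximately, because dye surroundings differ. Washout, protein titration and competitor challenges will test whether the motion belongs to bound complexes.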